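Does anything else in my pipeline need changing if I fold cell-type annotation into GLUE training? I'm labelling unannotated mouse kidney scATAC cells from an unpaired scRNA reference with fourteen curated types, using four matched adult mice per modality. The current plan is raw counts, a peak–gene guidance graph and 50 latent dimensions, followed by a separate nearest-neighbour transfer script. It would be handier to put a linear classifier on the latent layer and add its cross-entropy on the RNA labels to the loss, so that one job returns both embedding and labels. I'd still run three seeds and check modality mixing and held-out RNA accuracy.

The classifier would get all its training signal from RNA cells and do all its useful work on ATAC cells. That is safe only if the two occupy the latent space in the same way, type by type. GLUE gives them the same 50 coordinates, but it uses a separate encoder for each modality, tied together through the guidance graph and adversarial alignment.

Your cross-entropy term would directly reward the RNA encoder for separating fourteen labels, including by expression differences with little counterpart in accessibility. The ATAC encoder gets no such instruction. It is pushed to match the reshaped RNA distribution, and it can do that while placing the wrong cells in each cluster. Matched mice make gross biological mismatch less likely, and raw counts with a peak–gene graph are appropriate inputs, so those needn't change. But the assays can still recover kidney cell types in different proportions, and neighbouring tubule segments may be less distinct in sparse chromatin data. Those are the places where sharpened RNA boundaries could misassign ATAC cells.

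Would your checks notice? Held-out RNA accuracy tests the encoder that received the supervision, so it could improve while ATAC labels deteriorate. Mixing shows that the modalities overlap, without showing that the overlapping cells are of the same type. Three seeds expose instability, but a bias built into the loss can recur in all three. Joint training might work well, yet you could pass every check without knowing whether it had.

Nearest-neighbour transfer also depends on good alignment, but there the labels haven't shaped the embedding, and each call follows nearby reference cells. To justify replacing it, you would need to tune the new loss weight and validate against independent ATAC labels, such as paired multiome data would provide. That is a good deal of work to save one script.

Keep the training loss as it is, and call your existing nearest-neighbour transfer at the end of the same job. You will get the embedding and labels from one submission, with nothing else to change.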